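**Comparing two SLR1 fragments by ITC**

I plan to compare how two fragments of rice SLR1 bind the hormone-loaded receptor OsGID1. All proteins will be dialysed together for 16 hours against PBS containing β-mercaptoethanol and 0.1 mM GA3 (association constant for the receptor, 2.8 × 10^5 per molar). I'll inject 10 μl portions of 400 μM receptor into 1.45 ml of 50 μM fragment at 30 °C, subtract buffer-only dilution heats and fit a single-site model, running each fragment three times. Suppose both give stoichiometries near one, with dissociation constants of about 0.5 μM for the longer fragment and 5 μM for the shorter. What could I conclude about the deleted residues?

Let's follow a receptor molecule. During dialysis it sees 100 μM GA3, against a dissociation constant of about 3.6 μM. Could the hormone run short with 400 μM receptor? The bath replenishes what binds, so with ordinary excess buffer, 16 hours should bring us to roughly 97% occupancy.

Our receptor then waits in the syringe and is injected into the cell. Does this weakly bound hormone fall off on dilution? Individual molecules exchange, but the cell also contains 100 μM free GA3, so occupancy holds, and SLR1 binding further stabilizes the loaded state. We would need substantial unloading, differing between runs, to manufacture a tenfold gap. Another gibberellin might change the absolute affinities, but both fragments meet the same loaded receptor here.

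Finally, we deliver receptor at only 4 nmol per injection against 72.5 nmol of fragment. Stopping at twenty injections would leave the weaker curve unfinished, so we should continue toward a ratio of two. With concentration-to-Kd ratios of about 100 and 10, the curves are readily distinguishable.

We can conclude that the deleted residues are unnecessary for binding but strengthen it about tenfold, or roughly 1.4 kcal/mol at 30 °C. They could contact OsGID1 directly or stabilize the fragment's binding conformation, and these data don't distinguish the two.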